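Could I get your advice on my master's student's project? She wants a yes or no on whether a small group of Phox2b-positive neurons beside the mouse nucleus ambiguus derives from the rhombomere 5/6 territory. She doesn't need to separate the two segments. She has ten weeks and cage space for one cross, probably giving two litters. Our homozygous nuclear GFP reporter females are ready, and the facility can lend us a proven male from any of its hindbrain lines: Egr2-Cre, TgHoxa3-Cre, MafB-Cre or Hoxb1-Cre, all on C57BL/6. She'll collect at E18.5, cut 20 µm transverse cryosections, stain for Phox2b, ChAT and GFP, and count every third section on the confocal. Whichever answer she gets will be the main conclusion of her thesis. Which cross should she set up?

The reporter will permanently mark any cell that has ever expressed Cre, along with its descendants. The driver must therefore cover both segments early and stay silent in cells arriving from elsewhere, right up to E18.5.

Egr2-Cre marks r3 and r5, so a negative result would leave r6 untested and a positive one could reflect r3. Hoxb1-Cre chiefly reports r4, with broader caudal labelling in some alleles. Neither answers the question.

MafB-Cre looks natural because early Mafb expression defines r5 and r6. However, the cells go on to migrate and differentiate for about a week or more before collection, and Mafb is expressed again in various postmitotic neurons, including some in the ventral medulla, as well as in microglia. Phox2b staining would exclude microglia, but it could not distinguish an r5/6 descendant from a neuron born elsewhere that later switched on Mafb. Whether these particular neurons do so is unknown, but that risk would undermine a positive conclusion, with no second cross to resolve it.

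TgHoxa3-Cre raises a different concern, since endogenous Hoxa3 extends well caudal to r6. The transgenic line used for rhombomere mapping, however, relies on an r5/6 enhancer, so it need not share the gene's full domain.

Staying inside r5/6 satisfies only half of the requirement, because a negative answer also needs the driver to fill that territory. An isolated enhancer might stop short of a segment boundary. That would matter particularly for neurons beside the nucleus ambiguus, whose caudal position makes the far end of r6 a plausible birthplace.

Neither the line's name nor its construction reveals whether such a gap exists. It took an experiment to find that TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, whereas MafB-Cre covers both segments fully. An entire r6 population could therefore remain unlabelled with TgHoxa3-Cre and be reported as arising elsewhere.

She should cross the MafB-Cre male to the reporter females. Two litters should supply about seven Cre-positive embryos if he is heterozygous. The evidence on the boundary is narrow, so she should view one embryo from the same cross at E11.5 only if a spare pregnancy arises, checking that label spans two full segments. Late Mafb expression remains the weakness of a positive result, and she should stain spare E18.5 sections for MafB. Staining in her neurons would weaken a yes, while its absence would support one without excluding earlier transient expression. Unlabelled neurons in a well-recombined hindbrain would support a no.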